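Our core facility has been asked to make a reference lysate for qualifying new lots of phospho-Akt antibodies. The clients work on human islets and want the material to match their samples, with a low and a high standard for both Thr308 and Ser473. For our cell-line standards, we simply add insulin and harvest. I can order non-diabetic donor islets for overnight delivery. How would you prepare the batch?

Plan to make the high standard with IGF-1 and MSDC-0160 together. Human islets often arrive resistant to insulin and IGF-1, even from non-diabetic donors. One cause is continuously active mTOR/S6K1, which inhibits IRS proteins downstream of the receptor. Extra hormone may not overcome this, and a weak standard could make you reject good antibodies. MSDC-0160 activates AMPK and lowers mTOR activity, allowing the signal through.

Run a pilot before making the batch.

1. Let the islets recover overnight at 37°C in CMRL-1066 containing 10% serum and roughly 5 mM glucose.
2. Transfer 150 handpicked islets into 1 mL of the same medium per condition. They need no starvation. Exclude lithium, which can prevent the rescue.
3. Assign vehicle, 100 ng/mL IGF-1, MSDC-0160, and combined treatments, testing the drug at 10, 20 and 50 µM.
4. Incubate for 90 minutes at 37°C.
5. Rinse in cold buffer, then sonicate in lysis buffer with protease and phosphatase inhibitors.
6. Blot with trusted antibody lots. Normalize each phospho-signal to total Akt, then to that donor's vehicle. Adopt the smallest dose at which the combination clearly surpasses vehicle and IGF-1 alone at both sites.
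7. Confirm that phospho-S6 (Ser235/236) decreases against total S6, and adjust the dose if it does not.
8. Pretreat an extra combination sample with the PI3K inhibitor LY294002, which should eliminate the Akt increase.

Use the vehicle lysate as your low standard. Rapamycin can also relieve the feedback, but it is hard to reverse and can inhibit mTORC2, which phosphorylates Ser473.

The evidence for this rescue is thin and results elsewhere are mixed, so measure the gain in your preparation before banking it. Include starved islets given a brief IGF-1 pulse as well. Should that reliably produce a strong signal, you can make the standard without the sensitizer.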